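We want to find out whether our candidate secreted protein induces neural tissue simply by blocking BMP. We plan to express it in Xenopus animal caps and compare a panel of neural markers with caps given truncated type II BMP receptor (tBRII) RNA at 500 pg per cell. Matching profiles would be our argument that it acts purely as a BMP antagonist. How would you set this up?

Start by checking your reference. Because tBRII inhibits both BMP and Activin/Nodal signaling in caps, a match could mean that your candidate also hits both. Secreted proteins can do this, as Noggin does at 20 pg of RNA per cell.

Collect candidate, tBRII and tracer-only caps at stage 15, and blot for phospho-Smad1/5/8 and phospho-Smad2. Experience differs between labs, which makes your own blots essential. Add 50 pg of Smad2 RNA to all three groups if phospho-Smad2 is hard to detect.

Keep the tBRII dose if it lowers only phospho-Smad1/5/8. If it lowers both, dilute the RNA stepwise, looking for a dose that preserves phospho-Smad2 while still reducing BMP signaling.

Is dilution sure to give you a clean reference? No. It hasn't been shown to work, and the two effects may fade together.

If they do, use 20 µM dorsomorphin as the reference once it passes the same blots. If your candidate itself lowers both phospho-Smads, report dual inhibition and drop the BMP-only claim, however closely the markers match.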